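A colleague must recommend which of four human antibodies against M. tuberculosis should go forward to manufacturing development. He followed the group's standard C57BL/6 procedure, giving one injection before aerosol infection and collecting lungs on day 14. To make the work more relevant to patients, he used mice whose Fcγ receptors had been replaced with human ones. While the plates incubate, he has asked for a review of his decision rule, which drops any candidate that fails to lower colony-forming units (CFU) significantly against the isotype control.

Dropping whatever fails at two weeks is the familiar rule, but in this line it risks discarding a protective antibody. Untreated humanized mice can hold fewer lung bacteria than wild-type mice at that stage, although burdens are broadly similar by four weeks. The shared genetic background does not guarantee a shared time course. With low controls, good and poor candidates may look alike.

When the plates are ready, he should first see how far the controls lie above the detection limit. If there is too little room for the reduction he cares about, negative results are inconclusive. The development decision should then wait for a repeat, run as follows.

1. He should move the harvest to about day 21, which is the most important change. It is a reasonable default drawn from one laboratory's experience with the Erdman strain, and colony effects remain possible.

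2. If the budget allows, he should check that date beforehand. This takes untreated humanized and wild-type mice from a single aerosol run, with seven or eight per strain at each of weeks two, three and four. The right harvest is the earliest at which humanized burdens near wild-type levels and stand well clear of the detection limit.

3. He should give 50 μg intraperitoneally on the day before infection and repeat it on day 10, so that exposure is maintained.

4. He should use roughly 16 × (SD/difference)² mice per sex-balanced group for 80% power. Both terms are in log10 CFU, and the SD must come from the humanized line.

5. He should compare anti-human IgG titers at harvest with baseline. They generally take four to five weeks to rise, so they are a weak reason to stop at two.

6. He should rank candidates by lung reduction, with confidence intervals, treating undetectable counts as left-censored in a Tobit model. Spleens can still be negative at three weeks and should not decide which antibody advances.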